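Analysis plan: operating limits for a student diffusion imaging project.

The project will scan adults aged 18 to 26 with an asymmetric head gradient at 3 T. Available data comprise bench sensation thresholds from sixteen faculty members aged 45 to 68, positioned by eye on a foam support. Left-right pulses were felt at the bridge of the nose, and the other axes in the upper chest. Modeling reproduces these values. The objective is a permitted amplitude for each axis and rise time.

The nasal sensation marks left-right as the axis least likely to transfer, particularly from older volunteers positioned without imaging. Its threshold increases strongly with age and by something like 20 mT/m per centimeter footward, so the bench value may be much too high despite the modeling.

We will therefore measure it first in the scanner, in 25 adults aged 18 to 26, with the project's RF coil fully inserted. Localizers will give the glabella's offset from isocenter. Amplitude will increase to first sensation at several rise times. Because the quoted slope reflects one coil, testing will be repeated 2 and 4 cm footward.

All binary responses, including those of people who never feel anything, will enter logit(P) = β0 + β1τ + β2G + Σ(aₖ + bₖτ)φₖ, with zero-to-peak rise time τ, amplitude G, and mean-centered age and offset φₖ. Limits will lie below the median, G50 = −[β0 + β1τ + Σ(aₖ + bₖτ)φₖ]/β2, evaluated for student ages at the deepest position. Bench data will be pooled only if they agree at matched age and position.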